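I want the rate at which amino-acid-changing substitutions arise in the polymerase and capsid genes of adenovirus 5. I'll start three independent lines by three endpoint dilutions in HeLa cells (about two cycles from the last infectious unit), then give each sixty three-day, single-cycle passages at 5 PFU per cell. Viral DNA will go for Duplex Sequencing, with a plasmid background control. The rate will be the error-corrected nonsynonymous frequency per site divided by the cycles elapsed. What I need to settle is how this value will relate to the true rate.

Let's write down what dividing by cycles assumes: every mutation stays in the population, so frequency climbs linearly for about 62 cycles. With a rough rate of 10⁻⁷ per site per cycle, we would reach 6 × 10⁻⁶. Duplex Sequencing with a plasmid control should resolve that, so background is a minor concern.

Now we put removal beside input. A mutation costing s per cycle levels off near the mutation rate divided by s, after about 1/s cycles, while our denominator keeps growing. The fraction we recover is roughly (1 − exp(−62s))/(62s). That gives 75% for a 1% cost, 30% for a 5% cost and 8% for a 20% cost. Polymerase and capsid proteins are highly constrained, so many amino acid changes will be harmful.

Could coinfection shelter them? At 5 PFU per cell, under 1% of infecting genomes are alone, so a fully complemented defect would mostly survive. But a mutant typically shares its cell with about five other genomes. If output tracks the dose of good protein, a null still costs up to roughly 20%, and faulty capsid subunits can spoil shared particles. Sharing may protect polymerase mutants better, but it would have to push costs below about 1% to preserve linearity. We cannot count on that across these genes.

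Sixty passages also allow variants adapted to HeLa cells to rise. One variant at 10% in a 10 kb target adds 10⁻⁵ per site, exceeding our whole expected signal, so such variants must be handled separately.

Apart from those sweeps, our value will underestimate the true rate, plausibly severalfold, with a spectrum skewed towards tolerated changes. It measures accumulation after selection. To get the rate at which changes arise, we should sequence deeply right after the endpoint dilutions, when only about two cycles have passed, and compare with synonymous rates and a few early passages to check for levelling off.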